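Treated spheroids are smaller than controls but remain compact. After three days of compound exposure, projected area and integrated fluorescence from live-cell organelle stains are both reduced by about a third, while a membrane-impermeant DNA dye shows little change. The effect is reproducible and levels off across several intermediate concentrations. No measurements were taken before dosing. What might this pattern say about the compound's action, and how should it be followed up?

This pattern best fits a cytostatic effect. Compact structure and little extra DNA dye uptake argue against extensive killing, while the plateau suggests a saturated target or an insensitive subpopulation. The organelle signal probably just tracks size. A third less area means about 45% less volume, roughly one missed doubling.

Without a baseline, however, you can't distinguish slower growth from complete arrest or shrinkage. Smaller cells, tighter packing and an earlier wave of death also remain possible. I'd follow up in this order:

1. Repeat with imaging before dosing and then daily for six days. Use vehicle, one concentration below the plateau, two on it and a kill control such as 1 µM staurosporine. A shallower growth curve indicates slowing, a flat one stasis, and a fall below starting size regression. This is the most informative experiment.

2. Track death in the same wells. Keep the impermeant dye present and add a caspase-3/7 probe, since stable size can hide balanced division and death. Normalise to spheroid size, because an unchanged total signal in a smaller spheroid means proportionally more death. You can check that in your existing images today.

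3. Measure proliferation at 24 and 72 hours. Pulse with 10 µM EdU for two to four hours, then dissociate pooled spheroids for flow cytometry with a DNA stain. Fewer EdU-positive cells would support arrest, and DNA content shows the phase.

4. Count and size cells from those suspensions. Fewer cells would support reduced proliferation. Similar numbers would point to compaction or smaller cells, the latter being common with mTOR inhibition.

5. Wash out the compound on day three and follow regrowth for a week. Prompt recovery indicates reversible arrest. If growth stays stalled, replate equal numbers of viable cells for colony formation and stain for senescence.

For now, report reduced spheroid size without detectable loss of membrane integrity. Give the maximum effect alongside the relative EC50, and leave the bottom of the fit unconstrained.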